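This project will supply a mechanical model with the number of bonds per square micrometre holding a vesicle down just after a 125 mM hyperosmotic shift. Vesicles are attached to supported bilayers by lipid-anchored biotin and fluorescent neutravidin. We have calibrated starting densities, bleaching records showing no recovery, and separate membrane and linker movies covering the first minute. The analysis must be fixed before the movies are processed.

**Rationale.** We will not assume that bonds keep their starting positions. Bleaching probes thermal motion, while blisters stretch bonds and can drive them aside intact. Averaging over the whole footprint would include empty holes and underestimate the density that bears the load.

**Masks.** We will retrace the expanding contact in every frame and exclude dark holes that coincide with membrane domes. We will inspect the margins closely, since crowded bonds give small peripheral blisters. The remainder is the adhered area A.

**Primary estimate.** Density will be c = c₀A₀/A, where c₀ and A₀ are the starting density and area. It may change little, because the footprint grows mostly by the blister area.

**Validation.** Bond conservation rests on limited evidence, so we will integrate background-subtracted linker signal over A for each vesicle and correct for bleaching. If the total falls, we will flag possible breakage and multiply c by the fraction of signal retained.

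**Scope.** Estimates will cover early fracturing only, since budding and bond rupture may follow over minutes.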